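Two E. coli mutants both look partly sensitive to the antibacterial protein colicin N in growth tests. One cannot attach the sugar that colicin needs, and releases no potassium when treated. The other lacks a supplier of that sugar, yet responds almost normally, possibly because some receptor is still made.

Cell biologists have their own version. They put negative charges into the groove with which TRC40 carries membrane proteins, and call it dead. Some Golgi proteins bind anyway, perhaps electrostatically. The common thread is a matter of logic: damaging something doesn't prove that it has stopped.

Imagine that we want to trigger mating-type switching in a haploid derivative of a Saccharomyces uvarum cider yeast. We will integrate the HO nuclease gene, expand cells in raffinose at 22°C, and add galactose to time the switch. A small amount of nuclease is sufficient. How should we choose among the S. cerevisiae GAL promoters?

Needing little, we might pick a crippled promoter and presume it silent until called on. But residual function goes a long way when one event is enough. That promoter would be our supply mutant, and a single cut our sensitive response. Cells that switched during expansion would make induced switching seem too early.

In S. cerevisiae, truncated GALL is fifty times feebler than GAL1 in galactose, yet more active in raffinose, probably because Gal80 needs two adjacent Gal4 sites to repress fully. In our species, treat that as a prediction.

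Integrate each candidate once, driving a stable fluorescent protein. Measure in raffinose, subtract autofluorescence, and divide by corrected, induced GAL1. Choose the tightest that induces adequately, then count already switched cells before adding galactose.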